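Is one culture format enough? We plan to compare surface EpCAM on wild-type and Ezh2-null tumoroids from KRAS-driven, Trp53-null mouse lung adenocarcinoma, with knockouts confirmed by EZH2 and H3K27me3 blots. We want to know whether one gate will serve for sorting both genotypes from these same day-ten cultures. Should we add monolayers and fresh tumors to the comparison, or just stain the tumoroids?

Measuring a repressor's effects under a single growth condition does invite caution. The genes released can differ between conditions, probably because the silencing mark lingers at some of them. In your model, Hox genes rise in null monolayers, whereas null tumoroids keep them marked and silent and raise lineage genes such as Foxp2.

To mislead you, though, that difference needs an expectation or conclusion to travel between systems. Yours goes nowhere: you'll set the gate on the very cultures you intend to sort, and your knockout check doesn't rely on any target gene. EpCAM might behave differently on plastic without changing your answer.

Just stain the tumoroids, with your usual viability dye and staining controls, and use one gate if it captures the positive cells of both genotypes.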